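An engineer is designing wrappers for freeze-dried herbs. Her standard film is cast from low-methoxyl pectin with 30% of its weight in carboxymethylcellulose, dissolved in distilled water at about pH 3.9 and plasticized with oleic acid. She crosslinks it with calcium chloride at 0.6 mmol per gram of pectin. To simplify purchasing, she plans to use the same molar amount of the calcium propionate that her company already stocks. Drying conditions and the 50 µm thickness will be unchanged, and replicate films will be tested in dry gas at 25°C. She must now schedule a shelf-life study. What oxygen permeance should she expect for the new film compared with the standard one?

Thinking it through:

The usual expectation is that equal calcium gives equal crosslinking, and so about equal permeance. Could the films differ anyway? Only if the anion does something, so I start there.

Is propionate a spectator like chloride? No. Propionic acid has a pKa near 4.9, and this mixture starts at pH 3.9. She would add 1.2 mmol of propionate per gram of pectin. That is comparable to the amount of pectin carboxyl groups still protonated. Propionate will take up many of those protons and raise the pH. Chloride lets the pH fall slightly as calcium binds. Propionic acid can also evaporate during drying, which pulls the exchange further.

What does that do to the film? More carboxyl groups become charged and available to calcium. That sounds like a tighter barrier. Is the change large enough to matter here? Pectin's pKa is about 3.5, so chloride, by pulling the pH down from 3.9, could leave nearly half its carboxyl groups protonated. Propionate should ionize most of them. Equating calcium dose with crosslinking quietly assumed equal numbers of binding sites. That would be reasonable in a blend already buffered near pH 5, but hers is made in distilled water.

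Could faster gelation spoil the film? Adding the dissolved salt gradually to the hot, stirred blend should limit lumps.

So she should expect lower oxygen permeance with equimolar propionate than with chloride, probably through fuller crosslinking, though that cause is unproven. The chemistry gives no factor. The few experiments so far also indicate that labs get mixed results with this swap, so it may not hold for her materials.

She should test replicate films of both kinds side by side, correcting for thickness, before fixing the schedule. If the gain holds, the shelf-life study may need to run longer.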